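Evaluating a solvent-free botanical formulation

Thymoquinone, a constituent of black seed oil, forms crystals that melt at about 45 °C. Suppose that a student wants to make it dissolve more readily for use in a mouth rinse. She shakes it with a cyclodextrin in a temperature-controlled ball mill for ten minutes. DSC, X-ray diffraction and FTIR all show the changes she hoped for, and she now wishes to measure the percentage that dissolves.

Her next measurement should be chemical content. Collisions generate heat and shear even in a cool jar, and a powder that has lost much of a sensitive ingredient can give the same encouraging signals as a true complex.

She should analyze replicate extracts by HPLC, checking extraction with an unground mixture, and divide intact thymoquinone mass by powder mass. The desired dose divided by this fraction is the amount to weigh. Losses cannot be predicted from other compounds. If a large deficit persists after longer extraction and accounting for jar residues, she should compare recoveries from spray-drying and freeze-drying.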